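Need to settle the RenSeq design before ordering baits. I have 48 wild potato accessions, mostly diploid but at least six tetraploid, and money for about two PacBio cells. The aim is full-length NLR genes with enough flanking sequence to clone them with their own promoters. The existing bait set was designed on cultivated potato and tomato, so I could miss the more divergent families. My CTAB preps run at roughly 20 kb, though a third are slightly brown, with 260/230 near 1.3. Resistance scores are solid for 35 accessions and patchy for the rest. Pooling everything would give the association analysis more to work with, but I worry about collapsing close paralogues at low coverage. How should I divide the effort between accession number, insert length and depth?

I'd prioritise depth, then insert length, then accession number. Run about 24 well-scored diploids on the first cell, balancing resistant and susceptible within species. Use the second for the remaining well-scored accessions and top-ups, giving tetraploids double shares. Add the patchy 13 only if yield allows (likelier on Revio than Sequel II), since uncertain phenotypes add little power.

Aim for 5 to 7 kb inserts and 20 to 30 HiFi reads deep per haplotype. That should separate most paralogues and usually recover 1 to 2 kb of promoter, while longer fragments capture and amplify less well. Barcode before pooling, minimise PCR cycles and assemble each accession separately.

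Supplement the baits with NLRs from published wild potato genomes. Baits tolerate roughly 80% identity, so concentrate on families below that.

Your DNA is long enough, but the brown preps may inhibit library preparation. Re-extract from young, dark-treated leaves with a sorbitol prewash and PVP, aiming for 260/230 above 1.8.

Even 48 accessions would only reveal common, large-effect genes, so start resistant by susceptible crosses now. If resistance seems shared across the panel, a good alternative is to reserve PacBio for resistant plants and genotype everything by cheaper Illumina RenSeq. Either way, sequence the very plants you scored, because these accessions often segregate.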